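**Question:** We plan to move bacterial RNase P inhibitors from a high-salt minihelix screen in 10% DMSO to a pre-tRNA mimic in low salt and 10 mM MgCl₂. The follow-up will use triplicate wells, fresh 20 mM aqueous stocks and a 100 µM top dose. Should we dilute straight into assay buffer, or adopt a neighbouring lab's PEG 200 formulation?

**Best answer:** When an assay changes, I look for any abundant additive that travels with it, because sheer quantity can make a mild interaction disruptive. The concentrated iohexol that renders tissue transparent, for instance, also dims certain stains by an unknown route. The candidate here would be DMSO, which RNase P can tolerate at 30% with a minihelix in high magnesium and salt, but only at about 2% in your follow-up conditions. Carrying over 10% would suppress cleavage, hence the appeal of PEG 200.

Your new stocks are in water, however, so no DMSO reaches the reaction and PEG has nothing to replace. Dilute serially into assay buffer and run your triplicates with the ordinary uninhibited and no-enzyme controls.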